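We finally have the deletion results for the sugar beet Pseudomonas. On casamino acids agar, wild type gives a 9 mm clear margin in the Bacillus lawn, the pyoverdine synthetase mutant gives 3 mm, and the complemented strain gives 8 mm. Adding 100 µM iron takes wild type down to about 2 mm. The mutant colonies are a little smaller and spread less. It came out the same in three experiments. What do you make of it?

This is good evidence that most of the inhibition depends on the pyoverdine pathway, but it doesn't yet identify the inhibitor. The deletion removes about two thirds of the margin, and complementation restores nearly all of it. Getting 8 mm rather than 9 mm is ordinary for a complemented strain. Pyoverdine may well be depriving the Bacillus of iron, but disabling its synthesis can also remove a separate antimicrobial. Iron shuts down the same pathway, so that result fits either explanation.

The smaller mutant colonies are expected, because casamino acids agar is low in iron, and losing pyoverdine can reduce both growth and spreading. A reviewer may ask whether less growth simply means less of some other inhibitor, but a slight size difference is unlikely to explain so large a drop, and iron shrinks the wild-type zone even though it should help growth. Measure from the colony edge, report colony diameters, and check that complementation restores colony size too.

The remaining 2 to 3 mm suggests a smaller, separate activity, so I'd put all three strains on plates with and without iron. If the mutant's margin disappears with iron, suspect a second siderophore such as pyochelin. If it stays, a lipopeptide, another antibiotic or a local rise in pH is more likely. Buffered agar will test the pH explanation, and antiSMASH will suggest candidates if you have the genome.

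The deciding test is purified pyoverdine, checked by HPLC, at the wild-type concentration, matched by absorbance near 400 nm. Put it into wells in the same agar, alone and added to mutant supernatant. Include filtered wild-type and mutant supernatants from cultures of similar density, which also settles the growth question. If iron-free pyoverdine alone accounts for the lost inhibition and iron-loaded pyoverdine is inactive, you can conclude that it withholds iron. If it falls well short, extract both strains' cultures with ethyl acetate and assay both phases. Pyoverdine stays in the water.

For now, write that most of the inhibition on this medium requires the synthetase gene and low iron, with the compound still unidentified. Call it growth inhibition, since a clear zone doesn't demonstrate killing, and save claims about sugar beet until you have tested it on roots.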